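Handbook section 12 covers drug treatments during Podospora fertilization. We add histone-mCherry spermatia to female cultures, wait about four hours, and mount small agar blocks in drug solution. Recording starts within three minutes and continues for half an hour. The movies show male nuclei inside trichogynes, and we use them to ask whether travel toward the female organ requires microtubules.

Start at 350 µM nocodazole, and confirm the dose in tubulin-GFP females before scoring anything. Podospora bundles survive even 175 µM, so the yeast dose of about 50 µM can leave usable tracks.

1. Dissolve the drug at 10 mg/mL (33 mM) in DMSO, warming gently. A 10 mM stock would put 3.5% DMSO on the cells.
2. Use 10.5 µL per mL of final medium, and give controls the same 1.1% DMSO. Dilute freshly and look for crystals, because water solubility is poor.
3. Test roughly twofold steps from 30 to 350 µM, keeping the lowest that clears bundles within three minutes. This local check matters because the dose rests on limited evidence and is not consistent across labs.
4. Judge clearance in trichogynes, since their bundles are thicker than those of vegetative hyphae.
5. Film both colors. Score the fraction of nuclei migrating, leading-edge speed and maximum length over whole movies, because untreated nuclei also pause at septa.
6. Look for recovery after washout, since arrest could reflect toxicity.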